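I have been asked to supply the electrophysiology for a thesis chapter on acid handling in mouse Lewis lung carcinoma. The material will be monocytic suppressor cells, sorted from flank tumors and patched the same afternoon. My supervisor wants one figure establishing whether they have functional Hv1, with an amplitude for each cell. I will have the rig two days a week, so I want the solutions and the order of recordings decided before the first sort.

My instinct is to build the figure around tail reversal. However, these cells have only about a third of the current density of their granulocytic neighbors at pH 7.4, often with less than 100 pA in total. That is probably too little for trustworthy tails, and making reversal an entry requirement would exclude cells that do have Hv1.

I will give tails a fair chance in the first few cells, using short and 500 ms prepulses with and without ClGBI. Clear tails that the blocker suppresses, and whose reversal moves with bath pH, are worth keeping even at less than 59 mV per unit. The main protocol must work without them.

1. I will make sodium- and potassium-free solutions containing 75 mM NMDG and 180 mM buffer, with MES for the pipette at pH 6.2 and HEPES for the bath at pH 7.4.
2. Every 10–15 seconds, I will run a two-second ramp from −60 to +150 mV.
3. Each sweep gets its own leak line, fitted from −60 to −30 mV and subtracted across the whole ramp. My amplitude is the corrected current near +145 mV, averaged over two or three sweeps. I need to be most careful here, since even modest leak matters beside so small a signal.
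4. I will perfuse pH 6.4, 6.2 and 5.7, then return to 7.4, expecting the current to shrink and recover.
5. Thresholds will come from families of two-second steps to +100 mV, which these cells withstand. I expect about −15 mV at pH 7.4 and about +25 mV at pH 6.4.
6. Last, I will add 200 µM ClGBI while the ramps continue, expecting about a quarter of the current to remain. Washout can be slow, as it is in granulocytic cells.

Gating and block together will identify the channel, though they cannot show which ion passes. If tails prove unreliable, the cells stay in the figure and the legend will say that selectivity was not measured.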